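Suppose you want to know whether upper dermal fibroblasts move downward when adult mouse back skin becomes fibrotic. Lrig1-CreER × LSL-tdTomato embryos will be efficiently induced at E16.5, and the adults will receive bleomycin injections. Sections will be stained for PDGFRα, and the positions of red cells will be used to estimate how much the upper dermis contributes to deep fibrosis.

An estimate of movement depends on where the label would be without treatment. In adult back skin, this trace already marks the dermal sheath, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. Counting every deep red cell as a migrant would therefore produce apparent migration even in healthy mice.

The experiment needs two controls. Identically induced mice injected with vehicle show the baseline distribution. About three never-induced mice, matched for genotype, age and hair cycle stage, show how much label arises without tamoxifen. Reticular dermis cannot stand in for either group.

In each animal, calculate tdTomato+ PDGFRα+ cells divided by all PDGFRα+ cells for every compartment. Give the sheath its own category, because it follows follicles downward and would inflate the reticular count. Subtract the never-induced mean from the vehicle mean to find the label due to induction.

Then subtract the vehicle mean from the bleomycin mean. Pursue downward migration as an explanation if the deep fractions rise above vehicle. If they do not, report no detectable enrichment of traced cells in the deep dermis.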